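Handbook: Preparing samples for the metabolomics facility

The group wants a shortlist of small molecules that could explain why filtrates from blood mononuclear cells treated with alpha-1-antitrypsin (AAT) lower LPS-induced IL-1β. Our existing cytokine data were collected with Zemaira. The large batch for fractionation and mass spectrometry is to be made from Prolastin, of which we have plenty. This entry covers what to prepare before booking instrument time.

1. Choose the starting protein by its free thiol content, because an inactive batch leaves no activity to trace. Suppression follows free Cys232, which is plentiful in Zemaira after its reducing purification step. Expect essentially none from thiol-poor Prolastin. Disregard ATP-based rankings, which run in reverse.
2. Assay each buffer-exchanged lot fluorimetrically, since equal protein does not mean equal thiol. Divide blank-corrected thiol concentration by AAT concentration (77 µM at 4 mg/ml). Lacking a validated cutoff, compare with an active lot.
3. Treat cells with 4 mg/ml AAT for 30 minutes without serum, filter at 3 kDa, and measure thiols at once, before they oxidize.
4. Confirm activity before scaling up, because the supporting evidence is sparse. Measure IL-1β secreted by fresh cells after six hours in filtrate with 1 µg/ml LPS.
5. Submit active filtrate alongside donor-matched Prolastin, untreated-cell and oxidized-AAT filtrates, plus cell-free AAT filtrate, to expose background and carryover.
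6. Shortlist compounds that accompany activity. Small thiols are plausible, but keep the search broad because the mediator remains unidentified.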